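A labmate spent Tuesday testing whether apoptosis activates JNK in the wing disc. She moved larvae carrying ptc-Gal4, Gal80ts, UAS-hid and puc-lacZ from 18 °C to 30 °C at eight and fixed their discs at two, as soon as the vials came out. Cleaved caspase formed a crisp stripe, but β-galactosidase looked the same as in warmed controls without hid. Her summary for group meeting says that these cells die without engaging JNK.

Her discs were fixed too early to support that conclusion, since puc-lacZ appears hours after caspase activation. She should keep the 6 h pulse, add 6 h at 18 °C, and compare the result with Tuesday's slides and identically treated controls. Both dying and surviving cells should then show the reporter. The timing is approximate, so if the signal stays flat, she should first allow more recovery. Heating overnight would be a poor remedy, because advanced apoptosis depletes the reporter and makes the response look confined to survivors.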